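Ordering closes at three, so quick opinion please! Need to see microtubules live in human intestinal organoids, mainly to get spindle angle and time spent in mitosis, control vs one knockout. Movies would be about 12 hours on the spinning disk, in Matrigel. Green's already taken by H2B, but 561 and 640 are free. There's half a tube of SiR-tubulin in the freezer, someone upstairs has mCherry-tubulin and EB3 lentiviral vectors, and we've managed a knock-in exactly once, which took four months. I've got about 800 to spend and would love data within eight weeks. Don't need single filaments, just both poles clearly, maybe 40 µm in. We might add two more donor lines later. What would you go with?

I'd go with SiR-tubulin. Far-red suits that depth, and it transfers straight to new donors. Order a fresh tube, verapamil to block efflux and, if the budget stretches, SPY650-tubulin, which often labels better.

This week, try your leftover stock at 50, 100 and 200 nM overnight, with and without 10 µM verapamil, leaving it in during imaging. Plate close to the glass and take 2 µm steps every three to four minutes.

It's taxane-based and can prolong mitosis, so use the lowest dose that shows both poles, and check timing against H2B-only movies in both genotypes.

If it's too dim or delays mitosis, switch to the mCherry-tubulin lentivirus by week two, allowing four to six weeks for a selected pool. Skip EB3 and the knock-in.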